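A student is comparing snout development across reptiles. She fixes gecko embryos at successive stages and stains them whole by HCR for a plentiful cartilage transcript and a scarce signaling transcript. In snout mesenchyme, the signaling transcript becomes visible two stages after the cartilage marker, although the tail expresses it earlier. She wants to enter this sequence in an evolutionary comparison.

**Why might the sequence be wrong?**

Whole mounts can conceal weak early facial expression, making the scarce transcript seem to come second.

**Would the tail signal or a stronger probe mix settle it?**

No. Neither demonstrates that faint expression inside the snout would be detected.

**What should she do before entering it?**

She should freeze unfixed heads, cut serial snout sections, fix the slides and perform HCR for both transcripts. Using several embryos and no-probe controls, she should trace each back to a negative stage. This also tests whether a sparsely documented mouse problem extends to geckos.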